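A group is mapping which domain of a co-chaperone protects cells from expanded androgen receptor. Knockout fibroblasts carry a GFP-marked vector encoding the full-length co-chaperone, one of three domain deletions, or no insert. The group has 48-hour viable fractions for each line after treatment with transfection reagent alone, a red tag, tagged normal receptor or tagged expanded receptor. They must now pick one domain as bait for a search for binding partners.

**1. What produces the differences among these readings?**

Cells can die from the reagent, from making extra protein of any kind, or from the expansion. Lines without a working co-chaperone may be hurt even by the tag or normal receptor. Dividing by either control would flatter exactly those lines, so an inactive deletion could resemble a full rescue and the essential domain would be dismissed.

**2. How should the group identify the domain?**

Within each line, they should calculate V(construct) / V(reagent only) for all three constructs, where V is the viable fraction, after inspecting the raw reagent-only values. Unless the tag scores near one in every line, they should keep this denominator. They then confirm that full-length protein improves survival over the empty vector. A deletion that is properly expressed but loses this benefit identifies a candidate bait.

**3. What function would they be seeking partners for?**

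If that deletion also makes the controls toxic, the domain probably helps cells withstand expression stress generally. An expansion-specific role requires a difference between expanded and normal receptor. Control toxicity is not established for every gene, so their own control values must settle this.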